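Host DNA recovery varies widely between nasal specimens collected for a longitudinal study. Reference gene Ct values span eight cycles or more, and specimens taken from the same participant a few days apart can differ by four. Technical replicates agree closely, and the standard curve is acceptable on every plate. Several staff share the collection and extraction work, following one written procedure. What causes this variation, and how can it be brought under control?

The likeliest cause is how much material each swab collects. Eight cycles is about 250-fold, and depth, pressure and rotation vary even under one written procedure. Extraction differences come next, then mucus inhibition. Your replicates and curves largely clear the qPCR itself.

Plot Ct by collector, swab type, extractor and storage time. Add a fixed exogenous DNA spike at lysis: a steady spike with variable host Ct implicates the specimen, while a variable spike means extraction loss or inhibition. A 1:10 dilution separates those, since inhibited samples shift by less than 3.3 cycles.

Standardise on one flocked swab, a marked depth and a set number of rotations, and train staff together by observation. Some biological variation will remain, so normalise to the reference gene and set a Ct limit for recollection.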